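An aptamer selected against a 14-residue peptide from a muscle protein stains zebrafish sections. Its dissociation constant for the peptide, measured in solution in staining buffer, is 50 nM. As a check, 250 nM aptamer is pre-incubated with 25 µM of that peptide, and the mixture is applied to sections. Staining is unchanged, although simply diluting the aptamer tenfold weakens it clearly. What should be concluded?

Treat this staining as probably off-target. Failed blocking is ambiguous when antiserum is the blocker, because antibodies may miss the aptamer's epitope. Here the blocker is the whole peptide, which necessarily includes that epitope.

At equilibrium, Kd = [free aptamer][peptide]/[complex]. With peptide in large excess, rearranging gives a free aptamer fraction of Kd/(Kd + [peptide]) = 50/25,050, or about 0.2%. Available aptamer therefore drops roughly 500-fold. Since even tenfold dilution weakens staining, any signal depending on the peptide-binding site should have faded. The ordinary interpretation stands, and no second-epitope test is needed.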